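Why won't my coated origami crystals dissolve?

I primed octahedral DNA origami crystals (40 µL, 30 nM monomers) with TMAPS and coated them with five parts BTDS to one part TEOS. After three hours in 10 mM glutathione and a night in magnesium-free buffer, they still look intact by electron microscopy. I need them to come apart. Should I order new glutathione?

TEOS can govern a coating even when outnumbered, probably by forming uncleavable silica before much BTDS attaches. Start again without it. Shake fresh crystals with 0.75 µL of TMAPS, diluted 1:9 in methanol, for half an hour at 4°C. Because BTDS deposits slowly, add about 1.9 µL undiluted, step up to room temperature over eight hours, and shake overnight. Reports are few and mixed, so repeat your test with and without fresh glutathione. Only reduced crystals should disassemble. If both do, raise the BTDS dose and coating time.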